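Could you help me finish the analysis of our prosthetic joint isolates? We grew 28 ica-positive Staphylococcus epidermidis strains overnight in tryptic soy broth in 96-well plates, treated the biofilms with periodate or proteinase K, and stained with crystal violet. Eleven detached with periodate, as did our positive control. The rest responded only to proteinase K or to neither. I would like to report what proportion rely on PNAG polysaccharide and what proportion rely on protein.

Test the collection with dispersin B, an enzyme that cuts PNAG, before calculating those proportions. Periodate can leave PNAG-dependent biofilms attached even when the positive control detaches, probably because it opens sugar rings without breaking the backbone. Your protease-sensitive isolates may therefore need PNAG too.

1. Regrow the isolates as before, including known PNAG-dependent and PNAG-independent strains. Wash the biofilms, and set aside any with biomass near background.

2. Give separate replicate wells the following treatments, each with its own buffer control.
   - Use dispersin B at 20 µg/ml for 30 minutes at 30°C.
   - Use proteinase K at 100 µg/ml in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
   - Use 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C.

3. Stain with crystal violet, subtract blanks, and compute percentage removal as 100 × (1 − treated/control). Judge each response against replicate spread and the reference strains.

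4. Confirm production, which carrying ica does not guarantee. Boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and dot blot with anti-PNAG antibody.

5. Classify each isolate.
   - Removal by dispersin B but not protease means PNAG dependence, whatever periodate does.
   - Removal by each enzyme means a mixed matrix.
   - Removal by protease alone with a negative blot means protein dependence without PNAG. With a positive blot, PNAG is present but has no demonstrated structural role.
   - Removal by periodate with negative dispersin B and blot results suggests another carbohydrate.
   - No removal leaves the matrix unresolved.

There is no established error rate for periodate, and in some labs it removes every S. epidermidis biofilm tested. Check yours by counting blot-positive isolates that withstand it but yield to dispersin B. Report your growth conditions too, because they affect composition.

If you cannot obtain the enzyme or antibody, describe the protease-only group as "protein contributes; PNAG undetermined, possibly mixed".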